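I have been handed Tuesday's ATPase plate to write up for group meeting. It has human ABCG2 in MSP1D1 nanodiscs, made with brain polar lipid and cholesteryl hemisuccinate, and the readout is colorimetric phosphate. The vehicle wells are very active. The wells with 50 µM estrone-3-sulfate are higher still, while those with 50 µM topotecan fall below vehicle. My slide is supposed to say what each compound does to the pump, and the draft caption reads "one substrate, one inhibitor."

Rates like these arise from a mixture of empty and loaded pumps: v = (1 − f) × v_empty + f × v_loaded, where f is the loaded fraction. Nanodiscs speed up the empty cycle. Estrone-3-sulfate still beats it, so the baseline is no ceiling, but bulkier topotecan probably slows closure and pulls the average down despite being a substrate. Against the low baseline of liposomes, topotecan should stimulate. I will change the caption to "topotecan slows hydrolysis in nanodiscs," repeat both compounds in liposomes, and let direct uptake measurements decide the labels.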